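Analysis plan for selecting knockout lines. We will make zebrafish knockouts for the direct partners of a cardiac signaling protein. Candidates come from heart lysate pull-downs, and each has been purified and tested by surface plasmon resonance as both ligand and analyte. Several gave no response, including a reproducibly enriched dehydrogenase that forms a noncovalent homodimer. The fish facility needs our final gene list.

The dehydrogenase will be retested before exclusion, because neither orientation exposes a site buried between its subunits. We will amine-couple it sparsely, apply 10 mM glycine for 30–60 seconds (pH 3, moving toward 2 if necessary), and restore running buffer. Once the immobilized response has halved, indicating monomers, we will reinject bait at 0.05–25 µM. Concentration-dependent binding qualifies the gene, provided unrelated analytes and an unrelated acid-treated surface are negative. A negative monomer excludes it, while unverified halving leaves it unresolved. Precedent is limited, and binding alone will not establish cellular function.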